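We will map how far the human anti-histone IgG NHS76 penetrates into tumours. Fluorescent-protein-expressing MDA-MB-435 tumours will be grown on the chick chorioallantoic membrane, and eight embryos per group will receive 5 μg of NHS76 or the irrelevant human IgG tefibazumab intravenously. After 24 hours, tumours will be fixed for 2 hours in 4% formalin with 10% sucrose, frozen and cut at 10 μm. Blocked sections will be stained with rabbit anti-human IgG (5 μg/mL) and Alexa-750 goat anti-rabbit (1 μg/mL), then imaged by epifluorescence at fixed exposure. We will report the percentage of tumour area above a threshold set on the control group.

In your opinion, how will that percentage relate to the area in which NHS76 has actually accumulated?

With an anti-histone antibody, the main thing to consider is movement after harvest. Sectioning exposes chromatin in every cut nucleus, so free NHS76 could bind places it never reached in life, and tefibazumab would not reveal that. For this to inflate the area much, a substantial pool would have to stay mobile and then rebind at a useful concentration. Your 5 μg dose gives at most a few micrograms per millilitre in blood, and fixation before cutting should anchor much of what is in the tumour. Anything escaping a 10 μm section is diluted roughly a hundredfold or more and washed away. Some local movement onto nearby nuclei is possible, but it is unlikely to redraw a regional map.

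Background could also mislead, through leaky vessels, passive IgG trapping in necrotic tissue or cross-reaction with chick immunoglobulin. The matched human IgG group shares all of these, so your threshold largely accounts for them. Alexa 750 is also well separated from the usual fluorescent proteins and from most tissue autofluorescence. Because you detect the injected IgG itself, you aren't simply staining all the histone in the section.

Finally, thresholding will miss weak deposits, including places where NHS76 is no more abundant than the control antibody. That matters for the faintest edge of penetration, but little for real accumulation, where binding to abundant exposed chromatin should give good contrast with this amplified stain.

I would expect your percentage to be a fair, slightly conservative estimate of the area in which NHS76 has accumulated above nonspecific IgG levels. The signal will probably be patchy and concentrated in dead or dying regions, where histones are accessible. Include those regions in the tumour outline even if they have lost fluorescent protein, and don't read unstained viable tissue as proof that the antibody never passed through it.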